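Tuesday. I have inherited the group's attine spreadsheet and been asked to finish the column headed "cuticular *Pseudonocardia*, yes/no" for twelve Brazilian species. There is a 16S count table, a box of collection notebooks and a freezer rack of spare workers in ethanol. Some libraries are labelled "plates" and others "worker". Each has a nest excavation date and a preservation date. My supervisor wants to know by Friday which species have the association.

I should subtract those dates before looking at any counts. A gap of months means captive ants, which may have gained *Pseudonocardia* they never had outdoors. It is tempting to let that pass because *Acromyrmex* stays faithful to its strains, but I have no such assurance for the rest.

Next I need to confirm whether "worker" means the entire animal. If so, those reads could be intestinal, and our OTUs will not distinguish them.

That leaves plates preserved at excavation as my deciding evidence. I will put yes where they consistently stand above blanks across nests, and no where enough nests are negative, flagging contrary captive results as likely acquisitions. Everything else needs a third option, unknown.

How many nests are enough? Assuming dependable detection, 1 − 0.05^(1/n) gives the 95% upper prevalence bound, so three negatives leave room for 63%. I will print that bound beside each no.

Tomorrow I will search the rack for field-fixed young workers and foragers whose plates and guts we can sequence separately.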